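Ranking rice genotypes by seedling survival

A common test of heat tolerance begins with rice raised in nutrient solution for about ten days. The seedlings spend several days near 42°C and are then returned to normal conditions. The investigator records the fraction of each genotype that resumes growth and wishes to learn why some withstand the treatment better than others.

Test each genotype in both moderate and near-saturated humidity, keeping the solution replenished. A single humidity cannot distinguish water retention from other defenses, since even a plant with immersed roots dehydrates when transpiration exceeds uptake.

The air's drying power is its vapor pressure deficit, given in kPa by 0.6108 × exp[17.27T/(T + 237.3)] × (1 − RH/100), where T is in °C and RH is percent relative humidity. At 65% humidity, heating from 28°C to 42°C more than doubles it. Saturating the air removes most of this demand and can raise survival despite the loss of evaporative cooling.

Choose a duration that gives partial survival, allow about ten days of recovery, and calculate the gap between genotypes at each humidity. Narrowing in saturated air indicates a contribution from water retention, whereas a residual gap suggests additional mechanisms. Confirm this reading with leaf water content and leaf temperature.

The evidence is limited to one japonica background, so measure the effect locally. Cooling may matter more in field crops, at flowering, or during brief shocks.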